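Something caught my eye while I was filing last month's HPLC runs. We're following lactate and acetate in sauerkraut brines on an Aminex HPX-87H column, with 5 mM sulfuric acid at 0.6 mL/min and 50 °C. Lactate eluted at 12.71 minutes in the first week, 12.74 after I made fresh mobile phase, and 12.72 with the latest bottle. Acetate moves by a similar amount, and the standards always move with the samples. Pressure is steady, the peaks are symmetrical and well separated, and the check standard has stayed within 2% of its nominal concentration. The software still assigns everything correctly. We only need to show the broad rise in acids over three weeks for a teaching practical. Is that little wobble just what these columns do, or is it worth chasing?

That wobble is normal and isn't worth chasing. A spread of 0.03 minutes is under two seconds, or about 0.2%, which small differences between mobile phase batches or in column temperature easily produce. Your standards move with the samples and the check standard stays within 2%, so the results are more than good enough to show the rise over three weeks.

Keep the method as it is, and carry on running a standard with each batch. I'd only look again if retention began drifting steadily in one direction, the pressure climbed or the peaks lost their shape or separation. Go ahead and file the runs.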